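Purified complexes of human protein disulfide isomerase (PDI) with Ero1α or Ero1β, co-expressed in E. coli, contain the partners at about 1:1. Yet after thiol blocking with N-ethylmaleimide (NEM), only about 15% runs as a disulfide-linked pair on a nonreducing gel. That rises to about 90% when PDI's Cys400 is changed to alanine (C400A). Each of PDI's two active sites has a resolving cysteine, which releases disulfide-linked partners, and Cys400 is the one in the a′ site. Reading the wild-type gel as the bonded fraction in the folded complex risks dismissing a major linkage as minor. More NEM or longer incubation reportedly does not help.

Cys400 is responsible for most of the unlinked protein. The likely explanation is that most folded complexes contain the bond and lose it while unfolding in SDS. Burial could shield Cys400 from NEM, but this is unproven. Alternatively, the bond could be transient, with the mutation locking it in.

By default, report the wild-type gel value as a lower bound, which holds either way.

1. Check for a gap. Run equal amounts of purified complex reduced, to estimate the partner ratio, and NEM-treated without reduction, to estimate linkage. If linkage accounts for the associated protein, keep your usual method. If it falls well short, continue below, since co-purification alone does not establish a covalent bond.

2. Change each PDI resolving cysteine to alanine separately. With Ero1, co-expressing ERp57 is a workable precaution against misfolding.

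3. Treat the mutant and wild-type complexes side by side with 20 mM NEM for 10 minutes at room temperature. Add nonreducing SDS buffer and heat at 95°C for 5 minutes.

4. Use the mutant whose linked complex migrates like the wild-type one. A large rise in linkage implicates that cysteine, but does not measure how much wild-type complex is bonded.

5. If you cannot make mutants, first try acid quenching before alkylating in denaturant, and compare it with your usual preparation. This remedy is unproven for these complexes.

The rise in linkage holds for both Ero1 isoforms with C400A. Mutating PDI's other resolving cysteine (C56A) gives no wild-type-like complex with either, and produces a faster-migrating, non-native species with Ero1α. With other partners, other PDI family members or cell samples, do not assume that NEM captures every bond. Report the wild-type lower bound alongside any partner ratio and mutant value, without substituting either for it.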